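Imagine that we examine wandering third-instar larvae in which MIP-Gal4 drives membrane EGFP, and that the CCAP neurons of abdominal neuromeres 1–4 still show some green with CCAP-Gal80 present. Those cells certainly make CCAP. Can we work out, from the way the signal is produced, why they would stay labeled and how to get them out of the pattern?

Gal4 drives EGFP production, and Gal80 blocks Gal4 without removing existing EGFP. The signal therefore equals reporter made before Gal80 accumulated, plus reporter made since, minus reporter degraded. CCAP-Gal80 does leave signal in these larval cells. Continuing Gal4 activity is the likelier source, but an image can't separate the two contributions or show that the CCAP promoter is weak.

The cells also express bursicon, and Burs-Gal80 and Pburs-Gal80 each suppress their EGFP, though why they do better is unresolved. Use either, and confirm MIP-positive, EGFP-negative cells by co-staining wandering larvae beside no-Gal80 controls.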